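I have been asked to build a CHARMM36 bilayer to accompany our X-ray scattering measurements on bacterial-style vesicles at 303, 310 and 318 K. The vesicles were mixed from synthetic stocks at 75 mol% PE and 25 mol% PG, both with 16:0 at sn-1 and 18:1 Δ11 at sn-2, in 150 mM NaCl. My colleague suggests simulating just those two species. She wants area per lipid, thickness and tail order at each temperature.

Is there any reason to alter her choice of chains? There would be if two species were standing in for a natural extract. Keeping only an extract's dominant lipids can inflate the saturated fraction and discard minor chains that disrupt packing, leaving the model too ordered, particularly when cold. I would then restore the measured saturation, with a doubly kinked lipid if needed, and try 18:1 Δ9 in place of Δ11. That compensation has a mixed record, so anyone using it should check it against a full-composition simulation.

These vesicles, however, came from two synthetic stocks. Her two species are the full composition. No minor chains have been lost, and the sample really is 50% saturated. Moving the double bond would only make the model less like the sample, so I will build it as proposed.

1. I will place 75 PE and 25 PG molecules in each leaflet, confirming that both topologies have the cis double bond at Δ11.
2. I will hydrate the bilayer generously, neutralize the PG with sodium and add 150 mM NaCl.
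3. I will minimize the energy, release the restraints gradually and equilibrate at each temperature under semi-isotropic pressure coupling at 1 bar.
4. I will run three independent replicates per temperature, discard the portion where the area is drifting, and continue until block averages agree.
5. I will divide the lateral box area by 100 for area per lipid, measure thickness between the phosphate density peaks, and calculate order parameters along both tails. The spread between replicates will supply the uncertainties.
6. I will calculate X-ray form factors and compare them with our measurements at each temperature.

If they disagree, I will examine the sampling, the force field and the scattering analysis. The chains will stay as they are on the stock labels.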